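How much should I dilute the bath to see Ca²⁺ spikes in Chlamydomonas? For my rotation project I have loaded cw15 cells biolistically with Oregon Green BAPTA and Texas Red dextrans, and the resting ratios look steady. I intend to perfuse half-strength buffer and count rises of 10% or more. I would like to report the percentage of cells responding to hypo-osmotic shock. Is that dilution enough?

No, but change your strain first. cw15 is wall-deficient, and such cells may give no cytosolic spikes even in near-pure water. With a walled wild type, you can expect somewhat over half to respond. Losing the wall does not make this alga generally more osmosensitive. It manages its volume with contractile vacuoles, and the wall seems to have little influence on water entry. Wall-membrane contacts might assist sensing, but that is unproven and the strain evidence is sparse.

For the shock, perfuse at 3 ml/min and go straight from buffer to deionized water plus 50 µM CaCl₂. Acquire 3-5 frames per second, because each spike lasts only about two seconds.

Also lower your cutoff, as these dyes give rises of roughly 6%. Call an event when the green/red ratio stays more than 3% above its fitted baseline for two frames running, and see how often unshocked cells pass that test.

If you have to keep cw15, image walled cells alongside it. Check its dye with 120 mM NaCl, to which wall-deficient cells can respond more readily than walled ones.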